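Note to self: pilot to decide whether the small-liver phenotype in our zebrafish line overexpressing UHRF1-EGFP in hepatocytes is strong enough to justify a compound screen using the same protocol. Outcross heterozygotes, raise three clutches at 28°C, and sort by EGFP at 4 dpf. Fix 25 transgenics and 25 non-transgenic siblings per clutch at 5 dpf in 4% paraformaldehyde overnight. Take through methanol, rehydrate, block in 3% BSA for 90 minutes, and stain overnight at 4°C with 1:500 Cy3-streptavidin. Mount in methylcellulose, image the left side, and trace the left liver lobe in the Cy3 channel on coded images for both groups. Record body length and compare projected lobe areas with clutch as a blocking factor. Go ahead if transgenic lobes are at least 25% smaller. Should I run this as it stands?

The stain might appear to lack a biotinylated probe, but streptavidin entering a fixed, methanol-permeabilized larva finds abundant endogenous biotin in hepatocytes. That biotin is covalently attached to carboxylases, so it survives fixation and solvent treatment. Gut and residual yolk can also label, but at 5 dpf the left lobe is normally distinguishable by position and shape. Trace biotin in BSA is unlikely to defeat an overnight stain of such a rich target.

Methanol may quench EGFP, but the larvae have already been sorted, and both groups are traced in Cy3. This also avoids comparing a transgene-defined boundary with a stain-defined one. Hepatocyte expression should be visible by 4 dpf, and an occasional missed carrier would tend to reduce the difference rather than create one.

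A hepatocyte overexpressing UHRF1 could be stressed or arrested and contain less biotin. However, the measurement is an outline, so moderate dimming should leave it largely unchanged, and nothing stated suggests that whole regions would lose staining. Fixation and methanol shrink tissue, but siblings receive the same treatment and the criterion is relative. General developmental delay could also give a small liver, and the recorded body lengths will help expose that.

Projected area is not volume and varies with larval roll, yet it is the readout the screen would use, so its scatter belongs in the pilot. Assuming a coefficient of variation of 25%, 75 larvae per group give a standard error on the difference of about 4% of the control mean. That readily separates a 25% reduction from no effect, although a result close to the cutoff would remain borderline. Coding guards against tracing bias, and blocking accounts for baseline differences among clutches.

Yes, run it as it stands. Confidence is high that this design will give a fair measure of the phenotype for the stated decision.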